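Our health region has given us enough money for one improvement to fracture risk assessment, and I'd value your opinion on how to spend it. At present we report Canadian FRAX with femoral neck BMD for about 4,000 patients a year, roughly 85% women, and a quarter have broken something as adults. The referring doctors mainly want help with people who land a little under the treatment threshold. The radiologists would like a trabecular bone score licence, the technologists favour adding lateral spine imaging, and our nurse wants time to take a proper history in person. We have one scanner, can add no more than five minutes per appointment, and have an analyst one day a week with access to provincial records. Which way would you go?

I would add lateral spine imaging (vertebral fracture assessment), targeted at people just under the threshold. Most vertebral fractures are never diagnosed, and finding a definite one generally settles the treatment decision. It takes about five minutes, provided your scanner supports it.

1. Have the technologist calculate FRAX before the patient leaves, adjusted as below, and image those within about five percentage points below your threshold. Add those with marked height loss, prolonged glucocorticoid use or, if older, a T-score of -2.5 or below.
2. Skip anyone with recent spine imaging or whose treatment would not change.
3. Budget for reader training, act on moderate or severe fractures, and confirm doubtful ones by radiograph, since mild deformities are easily overcalled.
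4. Have the analyst count eligible patients from last year's scans before you buy, then track new fractures found and treatment starts.

Trabecular bone score is my fallback if the scanner needs replacing or repositioning proves too slow. It adds no scan time and helps most near the threshold, though it usually shifts risk only modestly.

A proper history would be best if your FRAX inputs are unreliable, but it won't fit into five minutes. You can get much of its value by adding falls and fracture dates and sites to a waiting-room form, with the analyst checking fractures against provincial records.

Do that whichever you buy, because FRAX ignores fracture site, number and recency. When all fractures are over two years old, multiply major fracture probability by 1.3 after a clinical vertebral fracture or at least two low-trauma fractures (excluding skull, neck, hands, ankles and feet), so 16% becomes about 21%. Multiply hip probability by 1.7 only for multiple fractures. Leave lone hip and imaging-only vertebral fractures unadjusted, and handle recent fractures separately. These factors are approximate, so report both values and have the analyst check them against local outcomes.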